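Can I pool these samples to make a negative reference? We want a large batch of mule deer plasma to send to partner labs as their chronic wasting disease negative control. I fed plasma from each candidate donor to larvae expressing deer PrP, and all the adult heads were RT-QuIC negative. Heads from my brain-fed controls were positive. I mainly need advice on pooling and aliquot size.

Hold off pooling until you have climbing and survival results for each donor. Unlike brain, infected blood sickens PrP flies without producing detectable head seeding, so your negatives cannot qualify this plasma.

Compare per-vial climbing slopes against matched uninfected plasma, with plasma from a confirmed case as the positive control. Exclude donors that significantly hasten decline in PrP flies but not in same-driver non-PrP flies. Earlier deaths reinforce that decision. The assay's field sensitivity is unknown, so establish the remaining donors' status independently before labelling anything negative.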